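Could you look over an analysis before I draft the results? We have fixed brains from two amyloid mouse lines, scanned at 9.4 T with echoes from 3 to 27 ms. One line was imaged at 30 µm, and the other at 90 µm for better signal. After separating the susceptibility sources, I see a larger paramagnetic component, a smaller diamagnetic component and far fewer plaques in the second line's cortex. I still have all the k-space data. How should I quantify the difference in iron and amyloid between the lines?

First, reconstruct your 30 µm brains again at 90 µm from cropped k-space, and compare the lines there. In fixed amyloid-bearing cortex, coarsening raises the mean paramagnetic component (PCS) from DECOMPOSE-QSM while lowering the diamagnetic magnitude (|DCS|). You might expect cancellation to shrink both, but their balance moves, so identical tissue could give your pattern. The likely reason is that small, mostly diamagnetic plaques are diluted and their fields poorly sampled.

1. Prepare both lines alike by denoising the complex data and dropping noisy late echoes. About 3–15 ms should work.
2. Crop the fine data to 45, 60 and 90 µm without altering the field of view.
3. At every size, repeat unwrapping, background removal, per-echo inversion and decomposition. Specify kernels in millimeters and use them for the other line too. Binning your finished maps would hide the bias.
4. Use matching cortical regions, free of vessels and artifacts, to plot net susceptibility, PCS, |DCS| and |DCS|/(|DCS|+PCS) against voxel size. These curves give the size of the bias in your pipeline.
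5. Find plaques on DCS and express loading as plaque volume over region volume. At 90 µm, expect to lose more than half the loading and nearly all the counts, despite the better signal. Keep plaque means apart from regional means, as coarse scans favor large plaques.
6. Make sure PCS plus signed DCS roughly reproduces the echo-averaged map, remembering that this cannot validate the split.
7. Test the difference between lines at 90 µm, with one value per mouse. Check it against hand labels and amyloid and ferritin stains, since neither component is chemically specific.

The evidence for these trends is narrow, so rely on your own curves for their size. If the gap disappears after matching, these scans do not support a claim of more iron in the second line.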